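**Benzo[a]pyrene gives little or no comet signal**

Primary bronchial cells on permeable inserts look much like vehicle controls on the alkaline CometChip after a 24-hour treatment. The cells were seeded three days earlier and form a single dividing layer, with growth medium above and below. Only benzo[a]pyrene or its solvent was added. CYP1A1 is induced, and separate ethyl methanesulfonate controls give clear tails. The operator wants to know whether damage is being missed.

Repeat the exposure with the standard 1 mM hydroxyurea and 10 µM cytarabine, adding both to the vehicle controls as well. Bulky adducts can escape detection until these drugs trap their repair intermediates as breaks.

A fourfold reduction is the starting point for bronchial tissue differentiated at an air-liquid interface, because full strength elevates its background. Although your cells sit on inserts, they are still an undifferentiated, submerged monolayer and should tolerate the ordinary amounts. Score the treated cells against the inhibitor-matched vehicle as usual.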